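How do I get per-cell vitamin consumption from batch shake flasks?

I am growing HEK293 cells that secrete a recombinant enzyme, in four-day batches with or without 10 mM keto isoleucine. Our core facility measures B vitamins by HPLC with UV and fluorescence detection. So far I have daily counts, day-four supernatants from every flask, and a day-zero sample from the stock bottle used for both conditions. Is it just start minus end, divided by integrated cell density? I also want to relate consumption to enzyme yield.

The formula works only if each condition has its own starting value and you allow for loss without cells. Keto isoleucine can lower riboflavin in newly prepared medium, so your supplemented flasks may have begun with under half of what the stock bottle contained.

Suppose, purely for the arithmetic, that the stock reads 100 units, the flask really starts at 40, and it ends at 25. You would report 75 consumed when only 15 disappeared during culture.

First, and above all, remake both media and measure riboflavin in each just before inoculation. Use standard addition to handle matrix effects. Check pH, osmolality and the keto acid level while you are there.

Second, follow uninoculated media through your usual refrigeration and four days on the shaker. This tells you how long the media can be kept. Little is known about the speed or mechanism of the loss, and its size is only approximate, so no borrowed correction will do.

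Third, act if the difference is larger than your assay's noise. Options include dosing the keto acid immediately before use or separately, with light excluded, replacing the missing riboflavin, or running an equally depleted control. None is validated, so confirm by HPLC. Skip this if levels match throughout.

Fourth, calculate q = (own starting concentration − final concentration − chemical loss)/integral of viable cell density over time. The uninoculated flasks give an estimate of the chemical loss.

Fifth, test whether replacing riboflavin changes enzyme yield. It supports energy metabolism, but depleted cultures may still produce well.

Expect thiamine to stay about level, even though adducts appear at 37 °C. Free cysteine can read low because of thiazolidines, which cells can probably still use.

For a wider search, request LC-MS on fresh medium across a dose series. Pursue rising or falling signals with R² above 0.8, excluding those within 0.1 minutes of the keto acid peak, where ionization effects can imitate chemistry.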